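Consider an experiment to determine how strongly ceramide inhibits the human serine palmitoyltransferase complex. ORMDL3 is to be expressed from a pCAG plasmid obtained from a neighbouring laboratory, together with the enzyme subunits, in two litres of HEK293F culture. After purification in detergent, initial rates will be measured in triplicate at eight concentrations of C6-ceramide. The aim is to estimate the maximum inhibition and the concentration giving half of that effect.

Preparation begins with the bases immediately before the ORMDL3 start codon, which a check of the coding region overlooks. In this expression system, one 14-nucleotide remnant of earlier cloning gives mostly a faster-migrating protein, apparently shortened at its N-terminus. The complex still assembles, but after purification it is roughly twice as active and insensitive to ceramide. A flat titration would therefore misrepresent the native enzyme.

If the remnant is present, reclone through a restriction site that excludes all 14 nucleotides. Preserve asparagine 2, since alanine at that position nearly abolishes inhibition.

Is this remedy certain to work? For this remnant, protein, vector and cell line, it is an established fix. It restores a single full-length band and inhibition of a little over half at saturating C6-ceramide, even though the cause of the shortening remains unsettled. It is not guaranteed to cure other constructs or other causes of weak inhibition, and any lower band that persists should have its N-terminus identified by mass spectrometry. Confirm the band and the response, then run the full titration with remnant-free material.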